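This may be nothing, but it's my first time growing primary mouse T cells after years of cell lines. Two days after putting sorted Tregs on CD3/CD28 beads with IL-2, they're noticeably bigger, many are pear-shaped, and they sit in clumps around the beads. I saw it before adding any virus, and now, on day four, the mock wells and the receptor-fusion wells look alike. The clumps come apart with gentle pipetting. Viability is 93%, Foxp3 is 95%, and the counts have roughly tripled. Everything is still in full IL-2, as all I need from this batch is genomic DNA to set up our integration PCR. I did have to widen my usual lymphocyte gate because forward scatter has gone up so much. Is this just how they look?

Yes, that's how healthy activated Tregs look. They enlarge into blasts, become pear-shaped as they polarize and crawl, and cluster around the beads. The higher forward scatter reflects that growth, so widening the gate was right. Mock and fusion wells should also look alike in full IL-2.

Go ahead with your genomic DNA prep. Pipette the clumps apart and remove the beads on a magnet before pelleting, so you don't lose cells with them, and take a mock pellet as your PCR negative control.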